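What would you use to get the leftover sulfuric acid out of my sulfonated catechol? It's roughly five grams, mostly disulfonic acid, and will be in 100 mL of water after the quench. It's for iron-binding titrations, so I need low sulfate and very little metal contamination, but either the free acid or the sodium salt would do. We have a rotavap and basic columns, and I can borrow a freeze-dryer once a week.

I'd crystallize it as the disodium salt. If it is the usual 3,5-disulfonate, that is Tiron, which crystallizes well, but you need to remove the bulk sulfate first, and barium does that most thoroughly.

Work up promptly and save the heating until most of the acid is gone, since some hydroxyl-rich arenes lose sulfonic acid groups in the acidic crude even at room temperature. Yours may well be stable, which you can check by comparing NMR spectra of the fresh crude and final salt.

Add barium carbonate slowly to the cool, stirred quench, allowing for foaming. You need about 2 g per gram of leftover sulfuric acid. Stop when a clarified drop no longer clouds with barium chloride, keeping the mixture acidic because catechols oxidize as the pH rises. Digest at 70 to 80 °C for an hour, filter through a fine membrane and wash the cake with hot water. Barium carbonate and the filtrate are toxic, so collect the waste.

Pass the filtrate through about 100 mL of thoroughly acid-washed, rinsed strong cation exchange resin in the hydrogen form to remove barium and trace metals. Bring it to about pH 4 with high-purity sodium hydroxide, concentrate on the rotavap and add ethanol to crystallize. This avoids both the hygroscopic free acid and the freeze-dryer. If there are tens of grams of sulfuric acid, remove most with calcium carbonate first.

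Use acid-washed glassware and avoid steel spatulas and Celite, since this ligand scavenges iron. Determine water content or standardize the stock before titrating. If Tiron itself is all you need, buying it is cheap and saves the work.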